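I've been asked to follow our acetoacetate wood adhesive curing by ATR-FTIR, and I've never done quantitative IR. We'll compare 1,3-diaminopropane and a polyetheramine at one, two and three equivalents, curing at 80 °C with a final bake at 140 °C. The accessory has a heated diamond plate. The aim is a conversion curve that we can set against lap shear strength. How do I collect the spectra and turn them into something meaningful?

Cure a thin layer directly on the diamond at 80 °C and follow the ketone disappearing as the enamine forms. First check that the plate is rated for 140 °C and that cured adhesive comes off.

Take a background at temperature, apply freshly mixed adhesive, and cover it to limit amine evaporation. Collect 16 scans at 4 cm⁻¹ resolution every 30 seconds, slowing down after ten minutes. Time everything from mixing, as the reaction starts at room temperature. Bake uncovered, then cool to 80 °C for the final spectrum, because bands change with temperature.

Expect the ester near 1740 and ketone near 1715 cm⁻¹ to fall, while bands near 1650 and 1600 grow. Fit the overlapping carbonyls with a consistent baseline, then divide the ketone area by a backbone band that stays constant within that run. Conversion is one minus this ratio over its unreacted value, best obtained from amine-free resin and corrected for any amine contribution to the reference band. Use 1600 as a cross-check, remembering that water and amine absorb nearby.

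With diaminopropane at two and three equivalents, compare spectra before and after baking. If 1740 returns without the ketone, alongside a band near 1240, singly attached diamine has probably closed onto its own enamine. This cyclic aminal counts as conversion but links no chains, and baking may not remove it.

Run each formulation in triplicate, and test at least five lap joints at each of four or five cure times, with a thermocouple in one bondline because wood heats slowly. Record wood failure too. Excess amine can give high conversion with fewer crosslinks, so measure gel fraction and swelling alongside strength.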